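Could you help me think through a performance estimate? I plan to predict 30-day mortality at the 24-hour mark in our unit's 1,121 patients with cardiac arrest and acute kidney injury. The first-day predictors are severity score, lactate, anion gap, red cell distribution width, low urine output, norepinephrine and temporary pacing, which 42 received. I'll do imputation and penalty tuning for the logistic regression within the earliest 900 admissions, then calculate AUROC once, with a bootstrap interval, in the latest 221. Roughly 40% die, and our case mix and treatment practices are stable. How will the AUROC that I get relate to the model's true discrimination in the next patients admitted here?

I first wonder about temporary pacing, because clinicians choose who receives it. Its coefficient will mix the effect of treatment with the reasons for giving it, such as a reversible bradyarrhythmia. That would undermine a causal claim, but prediction only requires that pacing is known by 24 hours and carries the same meaning in future patients. With the same unit and stable practice, it should. Also, only about 4% were paced, roughly eight patients in the test set, and the penalty will restrain a noisy coefficient. Even a substantial change in who gets paced would probably move the overall AUROC very little.

Next I check whether the evaluation could borrow information from the outcome. The predictors come from the first day, and imputation and tuning stay within the earliest 900 admissions. With roughly 360 deaths for seven predictors, overfitting should be modest, and the untouched later patients will reflect whatever there is. I take prediction at 24 hours to mean that the cohort comprises patients alive, with kidney injury recognised, at that point.

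That leaves the precision of the test. The 221 patients should include about 88 deaths and 133 survivors. For an AUROC around 0.75 to 0.80, I estimate a standard error of roughly 0.03 to 0.035, giving a 95% interval of about plus or minus 0.06 to 0.07. That can distinguish useful from poor discrimination, although it cannot reliably separate 0.76 from 0.80.

I expect your AUROC to be an approximately unbiased estimate of this fitted model's discrimination in the next comparable patients at your unit. It is about as likely to be high as low, and the bootstrap interval should describe that uncertainty fairly. Keep pacing in the model and proceed as planned.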